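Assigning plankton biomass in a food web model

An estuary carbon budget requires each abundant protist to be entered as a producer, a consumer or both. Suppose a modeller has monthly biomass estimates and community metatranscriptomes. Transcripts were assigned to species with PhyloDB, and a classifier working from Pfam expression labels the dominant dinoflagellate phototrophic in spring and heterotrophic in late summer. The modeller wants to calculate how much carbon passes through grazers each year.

The grazing total depends on that change of label, so test it before calculating any flux. A species bin contains only transcripts resembling its reference. Genes missing from the reference appear unexpressed, and the same reads may show no switch with another database. Resampling reads leaves this bias intact.

Repeat the binning against EukProt with identical settings, checking species coverage and noting shared source transcriptomes, which weaken the value of agreement. Apply the same features, training scaler, completeness rule and classifier, then align the monthly calls. Within each bin, sum transcripts per million by KEGG pathway and compare photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy.

Move the biomass to the consumer compartment only if both databases support the shift and it fits the pathways and known biology. Otherwise, calculate the budget under each plausible assignment and present the difference as unresolved. There is too little evidence to declare either database better. Even an agreed shift remains a prediction until feeding is measured, because phototrophs also express catabolic pathways.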